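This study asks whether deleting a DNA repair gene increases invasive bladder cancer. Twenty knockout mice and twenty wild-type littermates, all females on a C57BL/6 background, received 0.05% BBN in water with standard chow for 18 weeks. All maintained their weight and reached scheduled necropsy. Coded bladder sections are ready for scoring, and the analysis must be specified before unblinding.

The primary outcome will be invasive carcinoma on bladder histology. That readout misses most cancers in BALB/c females on this regimen, whose tumors favor the renal pelvis and ureter and probably explain their frequent early deaths. Our females are C57BL/6, in which upper tract tumors are not expected by 18 weeks, and none declined. Bladder scoring will therefore proceed as usual.

A blinded pathologist will stage each bladder. For each genotype, we will report positive mice divided by mice examined, with an exact 95% confidence interval, and compare genotypes using Fisher's exact test.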